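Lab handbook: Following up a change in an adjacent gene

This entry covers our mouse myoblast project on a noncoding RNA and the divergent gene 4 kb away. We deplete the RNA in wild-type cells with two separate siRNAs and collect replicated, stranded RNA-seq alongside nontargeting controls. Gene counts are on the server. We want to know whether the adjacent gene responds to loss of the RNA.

Use the standard gene-level differential expression analysis. Transcripts running into a neighbor become a concern when a genomic deletion removes termination signals and spares a promoter. Our siRNAs leave the DNA and those signals intact.

1. Confirm depletion, because a failed knockdown makes a negative result uninformative.
2. Test the neighbor's counts against controls for each siRNA, using replicates to account for variation between cultures.
3. Report a response if both siRNAs shift it significantly in the same direction, since agreement makes an off-target explanation less likely.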